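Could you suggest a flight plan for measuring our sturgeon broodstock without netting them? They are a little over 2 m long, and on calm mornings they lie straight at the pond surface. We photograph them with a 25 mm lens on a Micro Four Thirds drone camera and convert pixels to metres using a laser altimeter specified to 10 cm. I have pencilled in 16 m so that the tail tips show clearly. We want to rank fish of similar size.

Start at 45 m instead. Calculated length is proportional to measured height, and tilt and faulty water returns can push height error to three or four times your specification. For straight fish photographed low, that probably dominates marking and posture errors. Climbing makes it a smaller fraction of the height, so expect roughly a third to a half of the scatter, with little change in mean accuracy.

This expectation rests on sparse dolphin data. Before ranking fish, photograph a measured floating plank on repeated, separate hovers at both heights, compare the spreads, and confirm that tail tips remain visible.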